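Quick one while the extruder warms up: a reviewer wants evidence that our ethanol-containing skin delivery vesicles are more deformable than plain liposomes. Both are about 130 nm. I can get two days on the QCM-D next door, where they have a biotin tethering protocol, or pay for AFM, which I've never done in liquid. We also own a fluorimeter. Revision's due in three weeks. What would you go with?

I'd use the extruder. Passage through undersized pores is the customary deformability test for skin delivery vesicles, and it fits easily into three weeks.

Push both formulations through 50 nm membranes at the same constant pressure, starting around 2.5 bar, with matched lipid concentration and temperature. Weigh what passes in five minutes, then measure size by DLS and lipid recovery with a fluorescent lipid label. Report recovery and the deformability index, which is flux multiplied by the squared ratio of final vesicle size to pore size. Use three independent batches and fresh membranes, and normalise to each vehicle's flux, since ethanol changes viscosity. If your extruder is hand driven, borrow a gas driven one or load the plunger with a fixed weight.

Add an afternoon of DPH anisotropy on your fluorimeter, at about one probe per 300 lipids, 360 nm excitation, 430 nm emission and 32 °C. Lower anisotropy supports your case, though it measures fluidity.

I'd skip QCM-D, because ethanol shifts the bulk signal, rinsing removes it from the vesicles, and coverage affects the apparent softness. Pay for AFM only if the reviewer explicitly wants a modulus and an experienced operator can run it.

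Whichever you use, dilute each sample in its own vehicle so the ethanol stays in the membrane.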